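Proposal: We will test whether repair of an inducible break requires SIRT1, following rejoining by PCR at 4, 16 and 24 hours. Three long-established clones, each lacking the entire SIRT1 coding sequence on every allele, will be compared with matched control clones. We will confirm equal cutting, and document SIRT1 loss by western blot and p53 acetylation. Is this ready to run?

Review: I paused at the use of whole-cell measurements to vouch for a single genomic site. A process that needs few molecules can run on leftovers. After siRNA, for example, SIRT1 can still reach a break despite a convincing blot, probably because the surviving pool is enough to supply it. Normal repair then leaves the requirement unresolved.

That requires a source of protein, however. Your clones have no coding sequence, and any SIRT1 inherited from their founders was diluted away long ago. Nothing remains to be recruited, so normal repair would show that these cells can rejoin this break without SIRT1. Run the experiment as written.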